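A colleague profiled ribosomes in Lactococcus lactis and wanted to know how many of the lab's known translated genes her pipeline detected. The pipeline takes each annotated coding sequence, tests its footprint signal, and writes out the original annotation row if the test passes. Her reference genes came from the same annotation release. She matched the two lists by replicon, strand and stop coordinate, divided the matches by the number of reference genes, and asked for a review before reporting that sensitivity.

Her calculation is sound. Matching by stop codon becomes misleading when a program chooses its own start sites and reports short ORFs inside bacterial genes, as Ribo-TISH often does in an open search. Such a fragment can carry the right stop while omitting most of the coding sequence. In that setting, one requires substantial reciprocal overlap, typically 70%, and compares looser and stricter cutoffs.

Her pipeline never chooses a start. It passes or fails whole annotation rows, and those rows have the same source as her reference. A matched stop therefore identifies the same gene with the same boundaries. Every matched pair overlaps completely, and a series of overlap thresholds would have no truncation to reveal.

She should go ahead and report the matched genes divided by all reference genes, counting each gene once. Her methods should say that the pipeline classifies annotated coding sequences, so that readers understand the figure as detection of translation in known genes. No rescoring is needed.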